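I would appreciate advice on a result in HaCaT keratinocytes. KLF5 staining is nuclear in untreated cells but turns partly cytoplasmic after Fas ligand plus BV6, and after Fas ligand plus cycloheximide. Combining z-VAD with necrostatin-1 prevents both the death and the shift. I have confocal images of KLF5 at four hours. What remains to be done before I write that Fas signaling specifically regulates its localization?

You need to see whether a similar protein leaves under each cocktail. Your inhibitors keep cells alive, so they could suppress general leakage just as well as regulated export.

Try KLF4, provided it is nuclear at rest and does not share the proposed regulation. Otherwise, choose an unrelated soluble nuclear protein, avoiding histones and lamins. Stain both proteins the same way in HaCaT cells, adding earlier times before rupture. Calculate C/(C+N) from background-corrected integrated cytoplasmic and nuclear signals, assess it against untreated replicates, and verify by fractionating endogenous protein.

Read the cocktails independently. TNF with Smac mimetic, for example, releases RARγ but not RARα, whereas TNF with cycloheximide and z-VAD releases both. If KLF5 moves alone, claim selectivity relative to KLF4 for that treatment only. If KLF4 follows, release is not KLF5-specific, although demonstrating leakage would take an inert nuclear reporter.

For a selective cocktail, try single ingredients, then inhibitors and knockouts, before crediting Fas. Test any role in death separately under both cocktails, using depletion and cytoplasm-restricted rescue.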